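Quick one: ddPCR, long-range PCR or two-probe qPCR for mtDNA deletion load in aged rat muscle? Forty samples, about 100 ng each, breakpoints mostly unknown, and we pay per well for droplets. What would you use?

I'd use two-probe qPCR on all forty only if you expect deletion loads above roughly 20%. In aged rat muscle homogenate they are usually far lower, because deletions accumulate in scattered fibre segments. So my choice is long-range PCR on everything, followed by a little ddPCR if you need absolute numbers.

- Amplify across the major arc, or nearly the whole genome, from 1 to 10 ng in duplicate. Start around 25 to 30 cycles, allowing about a minute per kilobase depending on the enzyme, and run on 0.7% agarose.
- Equalise mtDNA input first with a short qPCR in a rarely deleted region, such as 12S, and include young muscle on every gel to show the background.
- Score the number and intensity of shorter products blind. This catches unknown breakpoints, but short molecules amplify preferentially, so report a relative burden rather than percent heteroplasmy.
- Sequence recurring bands to confirm that they are deletions and to design junction assays.

Junction ddPCR is the best option for accurately measuring a rare, known deletion, including the rat 4.8 kb common deletion, although it only counts that species. Junction qPCR with a standard curve is a cheaper way to cover all forty.

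An ND4/ND1 ratio by ddPCR is better if you need a total percentage without knowing breakpoints, but it struggles below about 5 to 10% and only sees deletions that remove ND4 and spare ND1. Try four old and four young samples before paying for the rest. Titrate from roughly 10 to 100 pg per well, since nanogram amounts of muscle DNA can saturate the droplets. If the groups don't separate and you still have tissue, COX/SDH staining will reveal affected fibres that a homogenate hides.

Check DNA integrity on a few samples first and avoid repeated thawing, because shearing selectively costs you the full-length product and exaggerates deletions. If it is badly fragmented, go straight to the short amplicon assays.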